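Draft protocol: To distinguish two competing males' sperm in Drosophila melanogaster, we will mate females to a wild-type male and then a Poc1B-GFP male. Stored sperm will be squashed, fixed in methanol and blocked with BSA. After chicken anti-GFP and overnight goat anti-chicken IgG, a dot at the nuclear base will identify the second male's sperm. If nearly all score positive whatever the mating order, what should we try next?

Comments: This design assigns identity from the presence of a stain. It works only if unmarked specimens stay dark, and a detection reagent that binds the same site in both classes will merge them.

Here, wild-type sperm are meant to be the dark class. Yet most tested goat and donkey IgG secondaries label the centriolar region of mature sperm without primary, by an unknown mechanism. Sperm stored in females probably do likewise, which would inflate the tagged male's share. Another ordinary secondary is unlikely to help, whereas the few chicken IgY and alpaca VHH conjugates tested leave this site unlabeled. Before changing the matings, do the following.

1. Apply the goat antibody alone to stored wild-type sperm to check the suspicion. Immature testis cells can look clean and are no substitute.
2. Replace both antibodies with a fluorescent anti-GFP VHH, eliminating mammalian IgG.
3. Incubate overnight at 4 °C. Give three five-minute washes in PBS with 0.1% Triton X-100, then three in PBS.
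4. Image sperm from females mated to just one genotype at identical settings. Score mixtures only once wild-type sperm are blank and tagged sperm are reliably positive.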